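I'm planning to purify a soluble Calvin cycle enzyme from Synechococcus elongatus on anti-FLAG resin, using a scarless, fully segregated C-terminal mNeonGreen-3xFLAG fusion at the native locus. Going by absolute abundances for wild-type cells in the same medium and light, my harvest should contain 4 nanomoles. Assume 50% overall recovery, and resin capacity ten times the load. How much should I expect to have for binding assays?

People generally ask first whether the resin will saturate, but your tenfold excess settles that. The weaker link is the starting amount, which was established for one form of a molecule and is being applied to a remodelled form. Keeping a gene in its usual place doesn't guarantee its usual output, because cells may make or dispose of the new product at a different rate.

Your 4 nanomoles refers to the native enzyme, and your flasks will hold the fusion. Reasoning alone wouldn't tell us which is more plentiful, but in this organism the fusion tends to be scarcer, possibly because it is degraded. If you counted on recovering 2 nanomoles, you would probably run short, and might waste time troubleshooting a lysis or elution that had worked properly.

Expect this tag to leave roughly half the wild-type amount, even for a central metabolic enzyme. That means about 2 nanomoles in the harvest and about 1 nanomole after purification. There isn't much evidence behind the factor, so your enzyme could lose more, or nothing at all.

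If the assays need 2 nanomoles, grow at least twice the planned volume. If scaling up is costly, first compare about four small cultures each of tagged and wild-type cells by whole-cell mass spectrometry, using shared native peptides normalized to the bulk proteome. Then divide your planned volume by the tagged-to-wild-type ratio.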